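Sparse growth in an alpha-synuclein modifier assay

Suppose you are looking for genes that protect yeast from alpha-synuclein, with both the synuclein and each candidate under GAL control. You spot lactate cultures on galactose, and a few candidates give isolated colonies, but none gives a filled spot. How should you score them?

Isolated colonies can be spontaneous escapers, but they can also reflect real rescue when a suppressor and a toxic protein are induced together. That happens with Q97-GFP and is not established for alpha-synuclein, so check before rejecting candidates.

Count the colonies against empty vector. Then split lactate cultures of the vector, a known suppressor and a candidate, give half of each a night in 2% galactose, and spot density-matched dilutions of both halves. If only preinduction gives uniform rescue and the vector stays inhibited, adopt it and rescore your candidates that way.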